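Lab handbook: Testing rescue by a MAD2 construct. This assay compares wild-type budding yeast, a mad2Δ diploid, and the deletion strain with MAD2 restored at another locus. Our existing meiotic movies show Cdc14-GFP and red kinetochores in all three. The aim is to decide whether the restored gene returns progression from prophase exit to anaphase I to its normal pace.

1. Prepare versions of all three strains with Rec8-GFP and Mtw1-tdTomato as their only tags. Cdc14 release often precedes kinetochore splitting in mad2Δ, as in mad1Δ but not mad3Δ, so the existing movies could overstate the acceleration.
2. Use pilot movies of every genotype to choose one Rec8 threshold that agrees with poleward separation. A common rule keeps the strains comparable.
3. Log reclustering of dispersed kinetochores as prophase exit, because a clock started at spindle formation may miss the mutant's early delay.
4. Log division of that cluster as metaphase I entry. This separates the stage that the deletion lengthens from the one it shortens.
5. Log the first sudden, sustained fall in bulk Rec8 as anaphase I. Complete disappearance comes too late, since pericentromeric Rec8 lasts until meiosis II.
6. Subtract consecutive times and report both intervals with their sum. Require both to recover before declaring rescue, because opposing changes can hide within a total.
7. Tabulate Cdc14 release separately from the older movies. Retain cells that release before splitting, since discarding them removes affected mutants.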